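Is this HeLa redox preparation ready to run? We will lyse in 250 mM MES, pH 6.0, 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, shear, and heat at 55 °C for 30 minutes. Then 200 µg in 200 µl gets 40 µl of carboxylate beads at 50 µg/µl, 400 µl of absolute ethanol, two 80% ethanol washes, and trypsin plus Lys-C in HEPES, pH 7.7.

Best answer: People will warn that SDS inhibits trypsin, but your washes remove it beforehand. Less obviously, you are asking two like-charged things to associate. That seems doomed, but expectations formed in water often fail once the solvent changes.

Your beads and SDS-coated proteins meet in about 63% ethanol, which probably loosens the detergent and aggregates the unfolded protein. Anyone arguing from repulsion or native solubility would exaggerate your losses and have you reformulate needlessly.

SP3 capture is efficient from this mildly acidic buffer, despite the usual advice to use pH 7 or above. Under 10% of even pure albumin escapes, and the N-ethylmaleimide leaves peptide yields much the same. Allow five minutes with beads, five with ethanol and two on the magnet, and keep the first supernatant to confirm capture on a gel. Run it as written, at pH 6.0.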